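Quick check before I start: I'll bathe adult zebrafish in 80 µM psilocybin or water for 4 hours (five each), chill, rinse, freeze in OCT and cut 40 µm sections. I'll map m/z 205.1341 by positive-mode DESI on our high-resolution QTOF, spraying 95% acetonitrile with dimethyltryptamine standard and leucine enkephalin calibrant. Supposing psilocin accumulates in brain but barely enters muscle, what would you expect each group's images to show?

I'd expect a bright brain against near-background muscle in treated fish, and only background in controls, since that mass fits protonated psilocin. Could something else mimic it? Tryptophan, at 205.097, is about 37 mDa away, which your QTOF easily resolves. Bufotenin is an exact isomer, but any endogenous amount should be tiny and shared by controls. Oxidised dimethyltryptamine would also match, but it would arrive with the spray in both groups, including off the tissue. To fool you, an interferent would have to be abundant, brain-localised and confined to dosed fish, and none of these fits. So the straightforward expectation holds: treated brains light up, muscle stays dim, and controls look essentially blank.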